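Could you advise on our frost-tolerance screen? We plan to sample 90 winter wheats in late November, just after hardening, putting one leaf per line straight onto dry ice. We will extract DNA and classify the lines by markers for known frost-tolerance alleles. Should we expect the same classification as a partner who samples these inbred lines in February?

Decay in transit is what most people would ask about, but dry ice takes care of that.

Your dates do catch the eye, because organisms carry their recent environment into an assay, however uniformly it is run. That matters when wheat is ranked by the fluorescence of freeze-thawed leaves. Undamaged leaves taken after weeks of natural frost then predict survival better than newly hardened ones, and a run is screened by checking that reaction-centre density, trapping and electron transport all correlate negatively with dissipation.

For weather to act in that way, though, the measurement must depend on the leaf's physiological state. Yours reads inherited DNA sequence, which a winter outdoors leaves as it was. Expect the same classification as your partner, apart from ordinary genotyping errors. Sample in November as planned, and run your usual reference lines and blanks.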